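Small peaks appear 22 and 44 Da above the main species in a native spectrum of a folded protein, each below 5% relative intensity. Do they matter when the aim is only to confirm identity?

No, they do not matter for confirming identity. Peaks at +22 and +44 Da are almost certainly one and two sodium ions replacing protons, each adding 21.98 Da. They are routine in native spectra, and below 5% they indicate a well desalted sample.

To finish the identification:

1. Take the mass from the main, unadducted peak across at least three charge states. Keep the adducts out of the centroid, since they would pull it slightly high.

2. Compare it with the average mass calculated from the sequence, using the monoisotopic value only if your software reports that. Agreement within about 1 to 2 Da is typical for a small or medium protein on a calibrated instrument.

3. Allow for expected changes, such as loss of the initiator methionine (131 Da lower), disulfides (2 Da lower each), tags and bound cofactors.

If the mass matches, record the small peaks as sodium adducts and move on. There is no need to repeat the measurement. Peptide mapping is only necessary if you must prove the sequence or distinguish variants of nearly equal mass.

Should you later want a cleaner spectrum for a figure, do one more exchange into fresh 100 to 200 mM ammonium acetate, stored in plastic because glass leaches sodium.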